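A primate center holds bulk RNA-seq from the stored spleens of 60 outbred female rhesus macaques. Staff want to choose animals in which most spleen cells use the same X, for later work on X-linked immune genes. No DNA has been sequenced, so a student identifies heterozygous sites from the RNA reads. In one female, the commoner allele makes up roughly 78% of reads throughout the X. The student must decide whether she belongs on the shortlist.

Question 1. Which autosomal check must come before shortlisting her?

Analyze the two autosomes closest to the X in length from her own library, using exactly the variant calling, filters and fit used for the X. Reject the sample if either folded estimate is 0.60 or above. Do likewise for every animal, confirming that balanced autosomes sit at the usual 0.50–0.60.

This is necessary because some libraries are imbalanced across chromosomes, even once reference-biased sites are gone. Their X ratios can be precise and uniform without measuring inactivation. Pooled material, contamination or chimerism might be responsible, but the cause has not been established.

Question 2. How is each chromosome's estimate calculated?

After correcting mapping bias, the student requires ten reads on each allele and selects the deepest SNP per gene. Sites are dropped if their reference fraction, averaged over animals, falls outside 0.40–0.60.

Pseudoautosomal and escape regions are then removed from the X. They appear as megabase bins averaging below roughly 0.65 among animals with provisional ratios of at least 0.70. Both cutoffs should come down if skew is rare.

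Each reference fraction r becomes x = max(r, 1 − r). Provided at least ten SNPs remain, the density Normal(x; μ, σ) + Normal(x; 1 − μ, σ) is fitted by maximum likelihood. The estimate is μ, bounded by 0.5 and 1.

Question 3. What may the student conclude?

The student should plot the autosomes against each other and against the X. If all three are elevated, the effect is global and her 78% is only an allelic imbalance. One elevated autosome also excludes her, since its cause might affect the X too.

If both pass, μ approximates the fraction of sampled cells sharing an active X, and she can be shortlisted. Parental origin stays unknown, and X-specific artifacts remain possible. The most extreme animals will be overlooked without DNA genotypes, because their heterozygous sites appear homozygous in RNA.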